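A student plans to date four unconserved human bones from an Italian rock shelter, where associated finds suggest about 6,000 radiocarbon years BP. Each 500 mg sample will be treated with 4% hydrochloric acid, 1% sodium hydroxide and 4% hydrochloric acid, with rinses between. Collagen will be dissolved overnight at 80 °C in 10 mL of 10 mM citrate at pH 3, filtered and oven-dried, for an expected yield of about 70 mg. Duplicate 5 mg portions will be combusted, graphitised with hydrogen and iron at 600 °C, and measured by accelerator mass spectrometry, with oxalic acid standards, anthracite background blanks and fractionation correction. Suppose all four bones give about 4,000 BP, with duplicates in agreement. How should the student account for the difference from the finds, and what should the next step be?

Before reinterpreting the burials, the student should ask whether preparation added carbon. Citrate is non-volatile, so it passes through the filter and remains with the collagen on drying. Ten millilitres at 10 mM contains 0.1 mmol, or 7.2 mg of carbon, against roughly 30 mg in the collagen. About a fifth of the measured carbon would therefore come from the buffer.

Commercial citrate is normally made by fermenting plant sugars, so its carbon is modern. A 6,000 BP bone has about 0.47 of the modern radiocarbon level. Adding a fifth to a quarter modern carbon raises this to roughly 0.58 to 0.61, giving about 4,400 to 4,000 BP. Duplicates share the contamination, the standards and anthracite bypass collagen extraction, and fractionation correction cannot remove it.

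Citrate can thus explain essentially the whole discrepancy, and these dates should not be taken as evidence of later burial. The next step is to re-extract fresh bone, gelatinising in dilute hydrochloric acid at pH 3, check the collagen C:N ratio, and redate alongside identically processed known-age and radiocarbon-free bones.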